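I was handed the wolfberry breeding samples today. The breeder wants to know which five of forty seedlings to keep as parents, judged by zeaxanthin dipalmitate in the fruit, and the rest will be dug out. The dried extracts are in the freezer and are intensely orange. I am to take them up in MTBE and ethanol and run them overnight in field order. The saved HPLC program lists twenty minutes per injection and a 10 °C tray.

My ranking only works if waiting leaves the vials unchanged. At 10 °C, this diester probably crystallizes despite the MTBE, and a sample queued for six hours could read about half its true value. I could end up choosing parents by vial position. Shuffling the order would merely redistribute the losses.

I'll run the tray at 20 °C and rely on 0.1–0.2% butylated hydroxytoluene to limit oxidation. Since I don't know how these particular extracts behave, I'll first inject the strongest one every hour for a night and look for a slope.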